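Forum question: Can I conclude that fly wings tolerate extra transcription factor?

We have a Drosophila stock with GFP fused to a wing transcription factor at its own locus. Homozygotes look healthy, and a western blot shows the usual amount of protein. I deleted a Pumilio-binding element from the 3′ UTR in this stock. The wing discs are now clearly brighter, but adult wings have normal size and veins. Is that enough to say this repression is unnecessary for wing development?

Best answer: All your extra protein carries GFP. A tag can weaken a protein so slightly that ordinary development proceeds, yet an excess never reaches the activity needed to disturb the wing. Healthy flies and a normal blot cannot exclude that, and nobody can say from them whether your fusion is affected.

Make the identical deletion in untagged flies, and compare each mutant with its own parent. Take expression from the GFP discs and your conclusion from the untagged wings. If mRNA changes similarly in both backgrounds but only untagged wings suffer, suspect the tag.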